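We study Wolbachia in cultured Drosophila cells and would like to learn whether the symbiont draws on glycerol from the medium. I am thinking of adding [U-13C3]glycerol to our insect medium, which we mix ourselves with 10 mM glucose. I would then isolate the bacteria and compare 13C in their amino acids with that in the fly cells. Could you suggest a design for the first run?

Use the first run to find out whether your glucose affects the answer. In J774A.1 macrophages carrying Listeria, glycerol label fails to appear in either organism's amino acids at only 2.5 mM glucose, even though those bacteria use glycerol once glucose is gone. That experience does not cover insect cells, but it makes a negative from your usual medium hard to interpret alone.

Maintain the cultures normally, then divide them into three groups. Give one 20 mM 13C-glycerol with 10 mM glucose, give another the same tracer without glucose, and leave the third unlabelled. After six hours, measure alanine and aspartate enrichment separately in symbiont and host protein. Count the bacteria and assess fly cell viability in every group. A difference between the labelled groups would demonstrate an effect of glucose while leaving its mechanism open.

Should both lack label, examine the tracer, assay sensitivity and cell condition, without dismissing interference. Should Wolbachia label well enough with glucose, stay with your normal medium. If it labels only without glucose and the cells remain viable, adopt the short withdrawal and present your findings as glycerol use in hosts deprived of glucose.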